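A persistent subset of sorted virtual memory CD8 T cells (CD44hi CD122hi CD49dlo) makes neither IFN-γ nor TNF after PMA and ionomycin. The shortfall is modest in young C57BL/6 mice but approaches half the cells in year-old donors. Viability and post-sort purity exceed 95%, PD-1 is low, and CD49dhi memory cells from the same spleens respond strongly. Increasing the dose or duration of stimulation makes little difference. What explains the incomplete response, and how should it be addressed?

My best bet is Ly49+ regulatory CD8 T cells. They share this phenotype, so post-sort purity won't reveal them, and the Helios+ ones make little or no IFN-γ or TNF. They also peak around a year of age.

Their contribution may not be the same in every colony, so check it by staining for Ly49 (clone 14B11) and Helios alongside the cytokines. If the nonresponders are mostly Ly49+ Helios+, sort Ly49− cells as virtual memory and analyze the Ly49+ fraction separately at each age. Adding Ly49A and Ly49G2 catches cells that 14B11 misses.

If Ly49− cells also respond poorly, require CD8β and TCRβ, and exclude CD1d tetramer-binding cells. Large clonal expansions are also possible, suggested by one dominant Vβ that differs between mice, and should be analyzed separately. Cells may be dying during stimulation, if your viability figure comes from before culture, so add a fixable viability dye afterward and count recovery. Virtual memory cells also acquire senescent features in old mice, but that mainly impairs TCR-driven proliferation, with cytokine production relatively preserved.

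For the next run, test young and year-old mice individually with those markers. Compare four hours of PMA (50 ng/mL), ionomycin (500 ng/mL) and brefeldin A against overnight IL-12 plus IL-18 (10 ng/mL each), adding brefeldin for the last four hours. Check CD69 in wells without brefeldin.

In Ly49− cells, IFN-γ rescue by cytokines points to a signaling defect. If they are live and CD69-positive but stay silent under both conditions, stop optimizing, check γH2AX and p21, and report the nonresponding fraction as a finding.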